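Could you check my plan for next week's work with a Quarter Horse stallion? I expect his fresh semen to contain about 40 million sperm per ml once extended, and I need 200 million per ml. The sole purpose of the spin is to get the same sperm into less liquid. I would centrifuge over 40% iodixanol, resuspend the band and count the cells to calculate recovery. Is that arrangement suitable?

Yes, it is. That arrangement disappoints when someone wants it to reduce DNA fragmentation, because dead and fragmented stallion sperm come to rest on 40% iodixanol together with the good ones. For that job, the semen is loaded at 30% between 40% and 20% layers, and the 20%/30% interface is harvested.

You want the same sperm in less liquid, however, so a layer that stops nearly everything is just what you need. Only about one sperm in twenty-five gets through it, while selection would cost you nearly half of an ordinary sample.

Count the extended semen and record its volume. Make the cushion from two parts 60% iodixanol and one part isotonic buffer, place it beneath the semen, and run your normal spin. Aspirate the supernatant and take up the whole sperm band. You need a fivefold concentration, so keep the collected volume below a fifth of the original, recount, and add extender to reach 200 million per ml. Go ahead with the plain 40% cushion.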